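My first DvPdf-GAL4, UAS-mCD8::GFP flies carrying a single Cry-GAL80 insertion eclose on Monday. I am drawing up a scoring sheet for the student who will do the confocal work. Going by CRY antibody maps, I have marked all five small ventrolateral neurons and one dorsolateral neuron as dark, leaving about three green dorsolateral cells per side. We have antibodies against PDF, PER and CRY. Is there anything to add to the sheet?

Change the four PDF-positive small ventrolateral neurons (s-LNvs) to green. They contain CRY, but one Cry-GAL80 copy does not shut this driver down in them. Of your nine cells, expect only two to go dark: the fifth s-LNv and the CRY-positive dorsolateral neuron (LNd). The CRY-negative LNds should stay green, although this is less directly documented.

An antibody map cannot tell you whether a cell makes enough GAL80 to bind up its GAL4. A shortfall probably explains the escape, but the ratio has not been measured.

Have your student mount GAL80-free siblings alongside and use identical settings. Stain one set for PDF and PER to find the PDF-negative fifth s-LNv, and another for CRY and PER to classify LNds. Add columns for fibres, since a one-cell difference is easily miscounted. Those from the two repressed cells should vanish while the neighbouring PDF-positive dorsal projection stays green.

For LNds alone, add Pdf-GAL80 and image again. Draw up a fresh sheet for any other driver or dosage.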